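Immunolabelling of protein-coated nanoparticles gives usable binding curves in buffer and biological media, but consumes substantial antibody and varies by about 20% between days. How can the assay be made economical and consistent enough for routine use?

I would move to a small-volume assay at one saturating antibody concentration, normalised to a reference sample on every run. Full curves are then needed only for new lots, particle types or media.

1. Reduce particles and volume together. Antibody demand follows total particle surface, so try 20 µL reactions with five to ten times fewer particles, provided signal stays well above background. Check this in each medium, since adsorbed coatings can give five to twenty times less signal in 50% serum or plasma, probably because loosely bound proteins screen epitopes. Use sealed, low-binding plates.

2. Titrate once in that format. Run eight twofold dilutions in each medium and work at about twice the concentration where the plateau begins, so pipetting errors matter little. Keep saturated and half-saturated points if you also need to track affinity changes.

3. Control particle input. Variable losses during washing are a likely source of your 20%, so measure concentration after the last wash by core fluorescence, absorbance or NTA. Check for aggregation by DLS.

4. Fix reagents and timing. Reserve one antibody lot and one serum pool, spin out antibody aggregates, and dispense at least 5 µL from a master mix. Start with 60 minutes at a controlled temperature, confirm that longer adds little, and keep the delay before reading constant.

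5. Calibrate each run. Use fixed instrument settings and fluorescence standards, such as MESF beads for cytometry. Run triplicates, an antibody-only blank, particles with an irrelevant coating, and a single-use reference aliquot whose storage stability you have checked.

To find where the variation arises, measure calibration standards, a freshly stained reference batch and freshly coated particles on three days. Drift in all three implicates the instrument, in both particle samples the staining, and in only the fresh batch the coating. A between-day CV near 10% is a reasonable target.

If antibody still costs too much, a directly labelled primary read by flow cytometry needs few particles if they are individually detectable, and can often be diluted and read without washing. For smaller particles, capture them on beads first, or keep them concentrated enough that their combined scatter separates from the blank. Each event then sums many particles, so hold concentration and flow rate constant.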